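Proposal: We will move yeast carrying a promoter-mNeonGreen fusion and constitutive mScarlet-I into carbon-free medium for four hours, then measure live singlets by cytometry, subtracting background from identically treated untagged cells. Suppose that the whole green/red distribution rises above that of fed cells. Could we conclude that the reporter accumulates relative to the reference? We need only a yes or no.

Review: Starvation autofluorescence is the obvious objection, but your untagged cells cover it.

A subtler issue is that a treatment can alter a label's brightness and so misstate its amount. Some DNA-packaging polymers, for instance, dim the dye used to assess them, exaggerating how much they exclude.

Here, glucose withdrawal strongly acidifies a subset of cells, probably quenching mNeonGreen while sparing mScarlet-I. That can split the ratio without any promoter difference, so a study of subpopulations would need a red reporter divided by forward scatter.

However, this effect only pushes green/red down. It may well occur in your samples, but it cannot manufacture a rise, and you claim nothing about size or spread. The conclusion would stand, so proceed with the ratio.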